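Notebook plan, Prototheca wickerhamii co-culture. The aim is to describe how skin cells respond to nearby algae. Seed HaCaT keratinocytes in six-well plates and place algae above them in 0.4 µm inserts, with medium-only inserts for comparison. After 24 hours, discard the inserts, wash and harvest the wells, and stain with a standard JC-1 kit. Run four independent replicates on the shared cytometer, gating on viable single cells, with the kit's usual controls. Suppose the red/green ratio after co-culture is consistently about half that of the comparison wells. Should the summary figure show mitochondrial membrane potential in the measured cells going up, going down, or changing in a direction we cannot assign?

Start with what the dye does. JC-1 carries a positive charge, so it collects inside mitochondria, whose interior is negative. At equilibrium, every 60 millivolts or so concentrates it about tenfold. Dilute dye glows green, while crowded dye forms red aggregates. A modest loss of potential can therefore remove a good deal of red signal, although halving the ratio does not mean halving the voltage.

Next, ask whose fluorescence reaches the detector. Prototheca cells are several micrometres across, and even their small daughter cells are far wider than a 0.4 µm pore. They leave with the insert. This alga also lacks chlorophyll, so there is no red photosynthetic pigment to confuse the reading. Could the algae soak up the dye and leave too little for the keratinocytes? They are gone before staining begins, and washing dilutes whatever they released many times over.

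Over 24 hours, the algae could use up glucose or acidify the shared medium. That might explain why the keratinocytes changed, but it would still be a real response to nearby algae, which is what you set out to describe. Differences in keratinocyte number could alter the dye available per cell, but a day allows only about one doubling, and any slowing of growth would leave more dye per cell, tending to raise the red signal.

Finally, consider the measurement itself. Dead cells lose their potential, but your viability gate excludes them. Both groups undergo the same harvest, and the kit's depolarised control shows which way the ratio moves on this cytometer. Instrument drift is unlikely to produce the same twofold difference in four independent comparisons.

Show mitochondrial membrane potential going down in the viable keratinocytes after co-culture, with the axis labelled as JC-1 red/green ratio relative to the comparison wells. You can be confident of that direction, and the plan needs no changes.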